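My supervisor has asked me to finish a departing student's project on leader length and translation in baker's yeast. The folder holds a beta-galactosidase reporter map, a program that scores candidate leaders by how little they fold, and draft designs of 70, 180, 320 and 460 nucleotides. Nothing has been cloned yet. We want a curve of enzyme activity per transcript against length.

What does this program actually reward? It sees only folding, so it is free to fill a leader with cytosines. That can create short motifs that inhibit yeast initiation. At equal density, my longest design would hold six or seven times as many as my shortest, and I could get a smooth, convincing decline that owes little to distance.

I will count those motifs in the drafts today, then make the program reject any candidate containing one or an upstream start codon. The filter has to cover the assembled leader, because joining clean pieces can create a new copy.

I also need ribosomes to load alike on every construct. All four will share about 45 nucleotides at the cap and the same start codon context, with the extra length between. Afterward I will recheck pairing in each complete mRNA and verify where transcription begins.

Losing around half across the series would be plausible, though evidence for that figure is narrow. If the curve plunges, flattens or rebounds, I will inspect the added sequence and rewrite it at the same length before interpreting it.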